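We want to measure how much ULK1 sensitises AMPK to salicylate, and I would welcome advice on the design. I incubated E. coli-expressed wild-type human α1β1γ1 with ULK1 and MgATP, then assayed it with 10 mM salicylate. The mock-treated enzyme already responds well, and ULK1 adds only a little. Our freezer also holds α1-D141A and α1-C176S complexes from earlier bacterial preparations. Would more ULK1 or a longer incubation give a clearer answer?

Switch to your C176S stock. Wild-type usually leaves E. coli with more than half its β1-Ser108 already autophosphorylated, so extra ULK1 has little room to stabilise the salicylate pocket further. D141A removes that background but cannot report activation. C176S should lack pSer108 while remaining activatable, with no phosphatase needed.

Support for this is still slim, so begin by blotting untreated wild-type and C176S together. Look for equal total α1 and β1, absent pThr172, and pSer108 in wild-type alone. Use CaMKK2-treated wild-type to validate the antibodies. Then confirm that A-769662 plus AMP activates the mutant synergistically.

Next, split the C176S into two tubes containing MgATP and add ULK1 to one. Try 30 minutes, and check that Ser108 has gained phosphate while Thr172 has not. Assay each tube with and without 10 mM salicylate. Expect a weak response from the mock sample and a stronger one after ULK1.

Finally, repeat with β1-S108A in the C176S background. ULK1 has other targets on AMPK, and a gain caused by Ser108 should disappear in this control.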